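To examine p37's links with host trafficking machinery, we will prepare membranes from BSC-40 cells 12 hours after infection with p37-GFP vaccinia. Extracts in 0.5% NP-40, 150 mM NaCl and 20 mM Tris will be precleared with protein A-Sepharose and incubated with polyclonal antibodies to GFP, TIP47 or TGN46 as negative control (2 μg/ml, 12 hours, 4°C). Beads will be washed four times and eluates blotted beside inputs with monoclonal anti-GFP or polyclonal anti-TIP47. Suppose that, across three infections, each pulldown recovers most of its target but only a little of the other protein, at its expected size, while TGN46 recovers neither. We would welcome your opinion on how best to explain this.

If I imagine wrongly concluding that p37 associates with TIP47, which step could have fooled me? I start with the polyclonal anti-GFP, because the TGN46 control can't reveal its cross-reactivity. It might capture a little TIP47 directly. But that wouldn't explain the reverse pulldown, where anti-TIP47 recovers a band detected by a separate GFP monoclonal at the fusion's size, roughly 65–70 kDa. I would need two independent antibody errors that happen to agree, which is unlikely.

Next I look at the blot, since TIP47 runs near antibody heavy chain. Heavy chain should also appear in the TGN46 lane, assuming the antibodies come from the same species, and it again couldn't explain the larger GFP band in the reciprocal experiment.

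Further back is the extraction. Palmitoylated p37 could remain in small detergent-resistant patches that also carry TIP47. However, 0.5% NP-40 with salt disperses most membranes, and the blank TGN46 pulldown argues against general membrane carryover or sticky beads. A local lipid or protein bridge remains possible, but that mainly limits any claim of direct binding.

That leaves the low yield, which doesn't need an artifact to explain it. Each antibody recovers most of its own target, so poor capture isn't responsible. TIP47 has other cellular roles, p37 occupies several compartments, and trafficking contacts are often brief. Twelve hours in detergent followed by four washes also gives complexes ample time to dissociate.

My reading is that a small fraction of p37-GFP and membrane-associated TIP47 associate specifically, while most of each is not bound to the other in the extract. That fits a transient or weak interaction, or one confined to a small compartment. I would report reproducible, reciprocal co-immunoprecipitation of a minor pool, which may be direct or indirect, without treating the percentage recovered as the percentage bound in living cells.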